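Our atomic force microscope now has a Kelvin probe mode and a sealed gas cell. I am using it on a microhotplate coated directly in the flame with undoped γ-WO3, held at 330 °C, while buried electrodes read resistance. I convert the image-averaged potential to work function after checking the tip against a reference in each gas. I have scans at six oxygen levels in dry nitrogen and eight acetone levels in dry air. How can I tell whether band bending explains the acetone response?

Most people would begin by drawing a line through the oxygen data and calling any acetone offset an electron affinity change. However, your tip senses surface dipoles along with band bending, just as a large probe does. On this coating, oxygen can produce a non-monotonic relation between resistance and work function, leaving no meaningful line. Adsorption in molecular form is one tentative explanation, and the observations behind it are few.

See what your coating does by graphing each signal against oxygen level, stepping both up and down. You have a reference only when both increase with oxygen, retrace their paths, and give a straight ln R versus φ plot. If they do not, show the points without a fit.

Then treat the acetone scans independently. Plot Δφ against log10(R/R_air) and, if the result is straight, divide its slope by 120 meV to obtain m. Let this number guide your interpretation. A value around one agrees with depletion-controlled conduction, although it cannot exclude a proportional affinity change. A much smaller value suggests that band bending is insufficient, so check tip noise and seek spectroscopy before naming a cause.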